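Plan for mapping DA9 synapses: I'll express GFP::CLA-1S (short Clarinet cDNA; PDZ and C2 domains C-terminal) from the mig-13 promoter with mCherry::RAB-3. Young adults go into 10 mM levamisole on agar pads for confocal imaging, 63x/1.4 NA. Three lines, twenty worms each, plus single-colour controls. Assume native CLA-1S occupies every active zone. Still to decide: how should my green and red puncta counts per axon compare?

The GFP is on the N terminus of CLA-1S, whereas the PDZ and C2 domains, the likely means of anchoring it at the active zone, are at the C terminus. Tag position matters if GFP covers a targeting region, because the green puncta would then misrepresent the native protein. For that to happen here, localization would have to depend on a free N terminus, or GFP would have to block domains at the far end of a large protein. CLA-1S is a cytoplasmic scaffold with no signal peptide to mask, and the isoforms share their C-terminal region while starting at different places, which argues against an essential free N terminus. This is the sensible end to tag, and I expect the fusion to go where the native protein goes.

RAB-3 marks the synaptic vesicle cluster at each bouton, and CLA-1S marks the active zone within it. DA9 makes a single row of en passant synapses in a short posterior stretch of its dorsal axon, generally with one resolvable active zone per bouton. They are spaced a few micrometres apart, well above the roughly 0.25 µm lateral resolution of this objective.

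Green and red counts should therefore match at close to one to one, with roughly 20 to 25 of each per axon. The green puncta will be smaller and sharper, each lying within or at the edge of a broader red patch. Both should be largely absent from the commissure and dendrite. An individual axon may differ by a punctum or two where neighbouring vesicle clusters merge or a faint spot falls below threshold.

I'll count each channel independently over the same axon segment, using the single-colour controls to confirm channel separation, then report paired counts and the fraction of red puncta containing a green one. All three lines should show the same near-complete pairing.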